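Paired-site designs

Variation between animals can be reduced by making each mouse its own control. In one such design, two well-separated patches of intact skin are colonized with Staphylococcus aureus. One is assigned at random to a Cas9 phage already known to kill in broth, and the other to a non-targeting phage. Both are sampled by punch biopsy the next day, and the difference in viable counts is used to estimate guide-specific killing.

The customary technique is to spot on each phage in buffer and let it dry so that it cannot run between patches. Unfortunately, this can erase the effect being measured. The spots last only about 15 minutes, while Cas9 killing takes hours and probably depends on hydrated cells expressing the injected genes. Pairing cannot recover killing that never occurred.

Instead, suspend 10 µL of each stock in around 40 µL of sterile hydrogel, previously checked for compatibility with phage and bacteria. Spread equal doses over their patches and keep them moist for at least the broth killing time, as verified in a pilot. Separate non-absorbent covers on both sites limit evaporation and transfer by grooming. Include bacteria from the covers in the counts.

For each mouse, subtract log₁₀ CFU at the targeting site from log₁₀ CFU at the control site, then average the differences. Because the case for gel rests on little evidence and may partly reflect retention, test it with additional mice given both phages in buffer.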